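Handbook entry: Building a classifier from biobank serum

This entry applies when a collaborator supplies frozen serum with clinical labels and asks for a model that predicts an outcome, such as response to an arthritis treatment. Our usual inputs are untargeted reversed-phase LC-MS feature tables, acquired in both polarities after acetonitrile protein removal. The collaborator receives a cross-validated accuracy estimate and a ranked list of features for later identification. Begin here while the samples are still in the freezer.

1. Settle the extraction before modelling. Acetonitrile alone can yield weak, noisy features, probably because protein-bound metabolites are pelleted. No model can restore that information.
2. Pilot acid pretreatment on a pool, with at least five replicates each way, because published support is limited. Adopt it if signals rise, more features have coefficients of variation under 30% and 5%, and priority analytes survive. Precision should improve mostly in positive mode.
3. Make the serum 1% formic acid before precipitation by adding 11.1 µL of 10% aqueous stock per 100 µL. This is the decisive step, since lower doses are insufficient and acid added to extracts does not bring signal back.
4. Vortex, hold briefly on ice, add 445 µL of cold acetonitrile, mix, chill and centrifuge. Match timing across samples, blanks and pools so that handling cannot imitate biology.
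5. Use one extraction for training and validation samples, because the top-ranked features can differ greatly between preparations.
6. Select features within each cross-validation fold to avoid inflated accuracy. Better extraction may improve prediction, but does not guarantee it.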